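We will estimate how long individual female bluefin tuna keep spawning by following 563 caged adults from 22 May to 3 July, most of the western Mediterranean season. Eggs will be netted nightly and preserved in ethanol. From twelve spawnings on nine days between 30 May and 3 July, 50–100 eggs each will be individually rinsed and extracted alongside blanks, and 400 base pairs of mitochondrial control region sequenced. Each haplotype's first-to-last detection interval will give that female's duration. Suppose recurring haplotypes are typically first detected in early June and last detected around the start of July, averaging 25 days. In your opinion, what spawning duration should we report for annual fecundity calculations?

Start by comparing your intervals with the longest you could have observed. Although you follow the fish from 22 May, the sequenced eggs span only 30 May to 3 July, or 34 days. Your typical recurring haplotype appears near the beginning and is still present at the end, so you have seen neither when that female started nor when she stopped. Females spawning for five weeks or eight could give the same result.

Sparse detection shortens the intervals further. You have 600–1,200 eggs from perhaps 280 females, so an active female will be missed on most dates. One that spawned throughout and was detected on three to six randomly placed days would show a span of roughly 17–24 days. A mean of 25 days is therefore quite compatible with spawning across the whole window and beyond.

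Shared haplotypes could push the other way by merging two females into one record. The bluefin control region is very diverse, but some sharing is likely among this many fish. Nuclear markers would help resolve it, and you cannot assume it cancels the truncation.

I would not report 25 days as the spawning duration for annual fecundity. Report it as the mean detection span of recurring haplotypes within a 34-day window, and as a minimum duration for those females, provided each haplotype represents one fish. They probably spawn for longer, and using 25 days would understate their fecundity proportionally. To estimate the full duration, genotype eggs from the first spawning until egg production ceases, and model the missed detections.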